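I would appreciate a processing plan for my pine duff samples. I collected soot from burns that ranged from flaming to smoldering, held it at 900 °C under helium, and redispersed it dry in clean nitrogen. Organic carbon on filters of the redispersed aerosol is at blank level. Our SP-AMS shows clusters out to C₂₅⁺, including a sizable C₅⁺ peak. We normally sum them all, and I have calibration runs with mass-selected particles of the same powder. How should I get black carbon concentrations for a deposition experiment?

Your normal full sum is appropriate. The time to abandon it is when you sample fresh, organic-rich smoke from smoldering fuel. There the laser probably chars organics inside the instrument, and C₅⁺ and larger clusters can account for roughly nine tenths of the apparent black carbon, so you would count only C₁⁺–C₄⁺.

Your material has already been through 900 °C, and the filters confirm that it has no measurable organic carbon left to char. Anything that carbonized in the furnace is now real refractory carbon in the particles you are depositing. I would proceed as follows.

1. Record a background through a particle filter with the laser on, and subtract it from the sample signal.

2. Fit C₁⁺ through C₂₅⁺ at high resolution. Separate C₅⁺ from any C₂H₄O₂⁺ at m/z 60, although you should see very little of the latter.

3. Make the routine check of C₁⁺/C₃⁺ against your calibration. Organic interference at C₁⁺ should be negligible here.

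4. Derive the relative ionization efficiency (RIE) from your mass-selected particles using all 25 clusters. The calibration and samples must count the same ions, so trimming only the sample sum would bias your answer low.

5. Establish the collection efficiency (CE) for your particle sizes, including how well the particle beam overlaps the laser. Avoid correcting twice for losses already included in the calibration.

6. Convert the signals to nitrate-equivalent mass and calculate BC = Σ(C₁–C₂₅)/(RIE × CE).

7. Average over each filter's sampling period and compare with its thermal-optical elemental carbon as an ordinary check on the mass scale. If they differ, examine alignment, flows and line losses first.

Report the result as refractory carbon in the heat-treated aerosol, and state the ion range, RIE and CE. Because heating changed the material, these concentrations describe your deposition experiment and cannot stand in for the original fires' emissions.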